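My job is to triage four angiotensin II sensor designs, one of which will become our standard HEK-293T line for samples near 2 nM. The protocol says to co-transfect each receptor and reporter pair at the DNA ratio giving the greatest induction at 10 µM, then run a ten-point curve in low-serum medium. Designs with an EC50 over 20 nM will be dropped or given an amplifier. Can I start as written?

The cutoff treats EC50 as a property of the design, yet I'd be measuring it in a crowd of cells that each took up an arbitrary amount of DNA. When the parts of a circuit are present at such scattered levels, baseline and inducibility are probably distorted, and the midpoint of the curve partly reflects how the genes arrived.

Does the ratio step protect me? It only picks an average expression level, and picks it at saturation, which tells me little about faint signals. With this receptor and host, a transient EC50 can be more than two logs too high. A design capable of subnanomolar sensing could thus fail at 20 nM, and I might discard all four. The evidence is too narrow for me to rescale the cutoff.

So the protocol needs changing: transient assays can guide promoter choice and check specificity, but sensitivity must be judged after integrating at least the receptor. I'll make a Sleeping Beauty pool for each design, select for about ten days, and confirm that an untransfected dish dies. Each pool gets vehicle and 1 pM to 10 µM ligand in triplicate for 24 hours, beside transient and receptor-free controls. I'll fit the EC50s and look for graded signals around 2 nM that clear the vehicle mean by three standard deviations. Only a design that falls short in stable cells gets dropped or amplified.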